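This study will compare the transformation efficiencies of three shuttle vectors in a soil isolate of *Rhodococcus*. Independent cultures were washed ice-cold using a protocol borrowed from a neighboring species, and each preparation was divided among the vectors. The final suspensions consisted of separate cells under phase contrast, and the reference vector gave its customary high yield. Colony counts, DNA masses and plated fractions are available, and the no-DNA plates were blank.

Rejecting these counts because the cold protocol was borrowed would discard valid data. Cold washing is a concern when a strain clumps and transforms poorly, in which case room-temperature washes should be tested. This isolate remained dispersed and transformed well, so we will retain all preparations and keep the procedure. We will calculate efficiency as colonies ÷ (micrograms of DNA × fraction plated), compare vectors within each preparation, and summarize those ratios and their uncertainty across independent cultures. No wash-temperature experiment is planned.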